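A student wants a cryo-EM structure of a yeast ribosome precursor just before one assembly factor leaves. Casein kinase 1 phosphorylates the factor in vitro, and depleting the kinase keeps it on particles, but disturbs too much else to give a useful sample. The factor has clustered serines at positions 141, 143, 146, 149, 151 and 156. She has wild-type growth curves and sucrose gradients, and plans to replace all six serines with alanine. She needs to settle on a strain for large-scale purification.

**1. Why might her planned strain yield few stalled particles?**

She assumes that removing more sites gives a tighter block. However, the serines may also help hold the factor on the particle. Replacing all six could loosen binding enough for it to do its job and leave without phosphorylation. The intermediate would never accumulate, even though a smaller set of substitutions might have trapped it.

**2. What should she build?**

She should make partial mutants in the same round as the full mutant. The priority is alanine at 143, 146 and 149, because spacing of three residues suits casein kinase 1. Conservation and any mapped sites should refine that choice.

She should add the pairs 143/146 and 146/149, the core plus 151, and a version with glutamates at the three core positions. Changing only 141, 151 and 156 tests their contribution to binding. Had no core stood out, she would use each half of the cluster and an overlapping middle subset.

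**3. How should she choose the strain to purify?**

She should compare growth and gradients with the wild type and, if viable, the deletion, then pursue the strongest retention regardless of substitution count. A real block should raise the bound fraction and stall later RNA processing, and overexpression may inhibit wild-type cells. The glutamate version should relieve the defects, although mimics can fail. If retention is weak, she can add a mild mutation in a neighbouring subunit that helps displace the factor.

She should also assay partial and full mutants with purified kinase. A full mutant that is less phosphorylated yet healthier suggests bypass, which she can test by salt extraction or by following release after kinase depletion. Evidence for such masking is thin, and the looser binding is inferred. If her sites are redundant, the full mutant may still be the best trap.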